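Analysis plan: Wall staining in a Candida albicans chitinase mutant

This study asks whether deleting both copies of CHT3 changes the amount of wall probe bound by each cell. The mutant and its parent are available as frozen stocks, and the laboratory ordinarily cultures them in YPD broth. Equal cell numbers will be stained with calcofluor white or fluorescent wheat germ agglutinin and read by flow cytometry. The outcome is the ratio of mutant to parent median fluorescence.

The primary comparison will use cells grown on Winge agar, because the analysis requires an event to represent the same unit in both strains. In YPD broth, the mutant remains in chains and clusters, which reduce apparent cell numbers and increase signal per event. Excluding these by gating could leave an unrepresentative minority, and sonication may fail to break the septal connections. We will therefore prevent clustering during growth.

Both strains will be handled identically. They will be streaked on 0.3% yeast extract, 0.2% glucose and 2% agar (w/v), incubated for 24 hours at 30°C, restreaked on fresh plates, and incubated for 14 hours at 30°C. Cells will be taken directly from the agar, washed, and resuspended in PBS. There will be no intervening broth culture. Liquid Winge will not be substituted, as it can induce filaments.

Because the evidence for separation on this medium is sparse and qualitative, each preparation will be checked before counting. We will examine a few hundred particles per strain and calculate m = cell bodies / particles. Particle counts underestimate cell numbers about m-fold. A preparation will be accepted when the mutant resembles the parent and consists mainly of single cells and budding pairs. Mutant grown in YPD broth will provide the positive control for clustering.

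Stained samples will be gated on area versus width, first for forward scatter and then for side scatter. We will calculate the fluorescence ratio only after confirming similar singlet fractions. Should clusters persist, individual cells will be measured by microscopy instead.

Every result will be accompanied by its medium and growth phase. Staining differences in broth may be real yet absent on plates, so a null result here will not be treated as proof that broth differences are artifacts. Any documentation of the separation defect itself will use YPD broth.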